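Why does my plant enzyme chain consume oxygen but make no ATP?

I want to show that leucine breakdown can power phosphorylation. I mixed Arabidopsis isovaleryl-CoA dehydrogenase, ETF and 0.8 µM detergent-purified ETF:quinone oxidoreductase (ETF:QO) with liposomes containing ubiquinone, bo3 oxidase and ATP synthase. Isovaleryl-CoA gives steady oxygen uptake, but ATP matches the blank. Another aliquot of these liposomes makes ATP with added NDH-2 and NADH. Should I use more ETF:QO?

Best answer: Oxygen uptake without ATP arises when electrons reach the oxidase but the pumped protons fail to drive the synthase. ETF:QO added to finished vesicles can do this, probably by making them leaky. Trouble can begin around 0.5 µM, even where 1 µM NDH-2 in the same detergent works, so adding more is unlikely to help.

Rebuild the vesicles with ETF:QO present before detergent removal. Treat 400 µL of 10 mg/mL quinone-containing liposomes with 0.5% cholate for 10 minutes on ice. Add about 200 µg synthase, 35 µg oxidase and 120 µg ETF:QO, in that order, and hold in 500 µL at 4 °C for 15 minutes. Desalt cold, pellet at 100,000 × g for an hour, and take up in 200 µL.

Verify that NADH-driven ATP matches that of vesicles lacking ETF:QO. Then retry with 5 mM isovaleryl-CoA, subtracting a gramicidin control. The tolerated dose is uncertain for a plant enzyme, but titrating it into your existing NADH assay will test this diagnosis.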